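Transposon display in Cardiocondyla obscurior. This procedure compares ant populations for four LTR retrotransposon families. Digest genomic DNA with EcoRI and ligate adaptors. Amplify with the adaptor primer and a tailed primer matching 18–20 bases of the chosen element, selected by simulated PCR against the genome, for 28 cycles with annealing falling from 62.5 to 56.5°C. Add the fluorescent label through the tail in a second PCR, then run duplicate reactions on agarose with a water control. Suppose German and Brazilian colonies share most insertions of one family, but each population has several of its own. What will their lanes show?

EcoRI recognises six bases, so it cuts roughly every 3–4 kb, and the size of each product depends on the distance from the element primer to the nearest site. Some insertions will lie too far from a site to amplify well, and some products will be too similar in length to separate on agarose. The display therefore samples the insertions and does not count them all.

Could that erase the difference between the populations? It would require every private insertion to be either unamplifiable or hidden beneath a shared band. With several in each population and product sizes scattered over hundreds to thousands of bases, that is unlikely unless the family is so abundant that the lane becomes a smear. The same size limits apply to both populations, and a shared insertion with the same flanking sequence gives the same product in each. Incomplete sampling should reduce the number of distinguishing bands while leaving the comparison intact.

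The German and Brazilian lanes should show largely matching ladders, with most bands at the same positions, plus a few found only in the German colonies and a few found only in the Brazilian ones. Duplicates should reproduce these patterns, apart from some variation in faint bands, and the water control should be empty except for possible primer dimer. Each population will have its own recognisable fingerprint on a common background.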